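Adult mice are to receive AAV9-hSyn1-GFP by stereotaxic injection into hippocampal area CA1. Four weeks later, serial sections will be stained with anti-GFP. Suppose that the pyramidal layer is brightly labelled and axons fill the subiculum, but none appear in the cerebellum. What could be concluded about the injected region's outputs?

An empty target is informative only if the label reaches the source neurons, since any class that escapes takes its projections off the map. This can happen in inguinal fat, where systemic AAV9-hSyn1 may miss tyrosine hydroxylase-positive and CGRP-positive axons despite their synapsin, and anti-GFP doesn't help. Reports there are mixed and the cause is unknown, so that work calls for EF1α and a counterstain check.

That error requires neurons in which the vector expresses poorly. Here it is injected directly among hippocampal pyramidal cells, where strong hSyn1 expression is well established. Keep the vector and read the sections as usual: the labelled pyramidal population projects to the subiculum and has no substantial direct projection to the cerebellum.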